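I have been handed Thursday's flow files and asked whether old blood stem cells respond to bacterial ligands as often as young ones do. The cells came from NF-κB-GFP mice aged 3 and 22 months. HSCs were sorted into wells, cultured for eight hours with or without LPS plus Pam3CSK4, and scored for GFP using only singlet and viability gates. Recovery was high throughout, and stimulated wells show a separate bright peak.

I will compare GFP+ percentages directly, subtracting each mouse's unstimulated value and treating mice as replicates. I would hesitate if this were basal signaling in fresh marrow, where weak activity may go undetected and activated old HSCs may differentiate out of the gate. That would call for endogenous readouts and checks of inducibility and fate. Here, though, the cells were sorted before stimulation, so any that change their markers still get counted. The response is also bright enough to see. The percentage answers the question I was asked.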